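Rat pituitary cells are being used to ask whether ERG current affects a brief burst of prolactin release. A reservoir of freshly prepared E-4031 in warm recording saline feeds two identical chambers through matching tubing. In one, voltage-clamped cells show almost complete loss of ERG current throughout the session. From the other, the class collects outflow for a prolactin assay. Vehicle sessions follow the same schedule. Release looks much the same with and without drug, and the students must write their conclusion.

Question 1. What could a hasty conclusion from a blocker experiment get wrong?

It could dismiss a current that was never properly blocked. This happens when a concentration chosen in saline is used in culture medium and loses much of its effect there. The loss can occur within minutes and does not require serum. In that setting, one applies drug incubated in the assay medium to voltage-clamped cells and chooses doses from the block that remains.

Question 2. Which detail decides whether the class needs that extra work?

The deciding detail is the shared reservoir. The secreting cells and the clamped cells received the same saline solution over the same period, and the drug never entered culture medium. The recordings already establish block under assay conditions, so neither recalibration nor a higher dose is needed.

Question 3. What should the students report?

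They should give the difference in prolactin release between drug and vehicle sessions, with its confidence interval. If that interval excludes a meaningful change, they can conclude that ERG current has little influence on this burst under these conditions.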